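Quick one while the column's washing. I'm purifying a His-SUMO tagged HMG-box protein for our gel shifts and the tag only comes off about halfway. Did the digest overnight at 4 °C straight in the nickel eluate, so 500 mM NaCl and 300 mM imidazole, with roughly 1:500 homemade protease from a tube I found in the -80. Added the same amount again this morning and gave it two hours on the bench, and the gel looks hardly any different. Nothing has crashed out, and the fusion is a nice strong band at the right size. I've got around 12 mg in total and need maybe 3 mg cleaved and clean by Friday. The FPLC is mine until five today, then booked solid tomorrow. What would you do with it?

I'd desalt it on the FPLC now and add a different batch of protease tonight. My best bet is that the freezer tube has lost much of its activity, with the salt and imidazole slowing what remains. Exchange into 20 mM Tris pH 8, 200 mM NaCl and 1 mM DTT, or dialyse if there's no desalting column. Borrow or buy Ulp1 that's known to work and use about 1:100 by mass overnight at 4 °C. Check that it matches the tag, since human SUMO tags are better cut by SENP2.

The other possibility, given that the second dose did so little, is that half the fusion is inaccessible in soluble aggregates, perhaps held together by bacterial nucleic acid. To tell, dilute two small samples threefold in salt-free buffer with DTT, add old protease to one and good protease to the other at 1:20, and run a gel after an hour at room temperature. If both finish, it was buffer or dose. If only the new one does, bin the old tube. If neither does, stop chasing the remainder. An A260/A280 near or above 1, measured after desalting, points to nucleic acid.

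You may already have enough. Half of 12 mg, less the tag, is roughly 2.5 mg for a single HMG box or 4 mg for a 25 kDa protein, before losses. If yours is comfortably larger, purify the cleaved half today.

Otherwise, tomorrow needs only gravity columns. Bring the digest to 500 mM NaCl and 20 mM imidazole, pass it over nickel, and collect the flowthrough and wash. The tag, uncut fusion and any His-tagged protease stay behind. Dilute to about 150 mM NaCl, bind to heparin or SP resin, and elute in steps up to 1 M. That concentrates the protein and removes nucleic acid that would distort your shifts. Keep every fraction until you've seen the gel.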